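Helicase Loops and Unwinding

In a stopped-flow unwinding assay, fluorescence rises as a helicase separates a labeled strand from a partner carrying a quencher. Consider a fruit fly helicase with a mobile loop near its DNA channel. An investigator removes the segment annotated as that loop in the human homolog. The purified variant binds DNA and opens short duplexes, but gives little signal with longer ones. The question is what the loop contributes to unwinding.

These observations cannot yet assign a role to the loop. An annotated loop often includes ordered hinges as well as a mobile body, and a single hinge residue may hold the substrate in position. Removing it can account for the entire defect. Normal binding does not exclude this, because other contacts can maintain affinity. Nor does success with an easy substrate, because one missing contact may matter only on demanding ones.

The remedy is to design constructs that separate body from hinge.

1. Locate both deletion endpoints on a DNA-bound structure of the helicase or a homolog, and mark nearby residues that contact DNA. Lacking a structure, suspect conserved residues at the loop's edges, especially arginine and lysine.
2. Make the principal deletion inside the disordered, variable region, retaining every marked residue.
3. Make an add-back, which differs from the original deletion only by restoration of the suspect residue. Where there is no clear suspect, shorten the deletion from each end in separate constructs.
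4. Replace each suspect with alanine in the otherwise complete helicase.
5. Assay wild type and all variants on the troublesome duplex across roughly a thousandfold range of enzyme. Record the concentration that unwinds a fixed fraction in a fixed time, since a single concentration can conceal large differences.

An active interior deletion and add-back, together with an impaired point mutant, place the defect at the hinge. The body is then dispensable in this assay. If deletions that preserve the hinges still impair a folded protein, the body probably contributes. Its conserved residues should then be mutated in combination, as they may substitute for one another.

Either outcome is possible, and how often hinges are responsible is not well established. Repeat the comparison for each loop and activity of interest before extending the conclusion to other substrates, other species or cells.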